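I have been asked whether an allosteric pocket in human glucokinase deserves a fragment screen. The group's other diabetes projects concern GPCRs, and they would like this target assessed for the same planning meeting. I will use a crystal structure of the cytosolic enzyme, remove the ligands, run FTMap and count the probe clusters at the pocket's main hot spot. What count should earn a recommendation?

I remember that the 16-cluster threshold wrongly rejects some real allosteric pockets inside GPCRs, where a main hot spot may hold only about ten. For those receptors I would shortlist by top-three rank in FTMap or FTSite and then test.

Glucokinase, though, is a soluble globular enzyme, exactly the kind of protein for which the threshold was established. Low counts in membrane receptors do nothing to challenge it here. I will map the enzyme as usual and recommend the pocket if its main hot spot reaches 16 clusters.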